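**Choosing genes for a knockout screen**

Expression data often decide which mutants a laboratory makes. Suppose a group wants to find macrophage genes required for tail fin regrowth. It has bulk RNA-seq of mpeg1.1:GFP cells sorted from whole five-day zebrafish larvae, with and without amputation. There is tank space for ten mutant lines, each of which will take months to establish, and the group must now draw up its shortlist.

The customary choice is the ten most induced genes, but these need not be macrophage genes. Metaphocytes, dendritic-like cells, NK-like cells and neutrophils also transcribe *mpeg1.1*, so they survive GFP and autofluorescence gating. If amputation increases their share of the RNA, their genes appear induced.

First inspect the libraries for markers that rise together: *cldnh/epcam/prox1a* for metaphocytes, *flt3/spock3/hepacam2* for dendritic-like cells, *eomesa/gata3* for NK-like cells, *mpx/lyz* for neutrophils, and *rbp4/sparc/col1a2* for an unidentified population. Steady markers do not prove purity.

Above all, require independent evidence of each candidate's source. One route is to sequence single cells, sum macrophage counts within each biological replicate, and rank again. Another is to sort cells that also carry a red *mfap4* reporter, excluding labeled neutrophils where possible. That route needs local validation. Confirm by qPCR that contaminant markers, especially dendritic-like ones, fall relative to total GFP-positive cells, count residual contaminants by in situ hybridization, and check the GFP-only fraction for lost macrophages. Commit tanks only to genes that change within identified macrophages.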